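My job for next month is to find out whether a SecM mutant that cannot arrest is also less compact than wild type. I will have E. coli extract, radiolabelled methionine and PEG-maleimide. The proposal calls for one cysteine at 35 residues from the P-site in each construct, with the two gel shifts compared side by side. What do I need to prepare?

First I need both chains held at the same point, so I'll truncate both mRNAs at the arrest site, leaving no stop codon.

The bigger issue is that lone cysteine. SecM constructs level off at different labelled fractions outside the tunnel. An extended one can stop near a quarter while a compact one approaches half, so at 35 I could get the order backwards. Could I just treat weak labelling as extension? No, because some compact chains label weakly too.

What I need is the place where each chain loses its labelling. Mapping that hasn't had a formal comparison with the one-site assay, but it lets each construct be its own yardstick. That means cysteines at 45, 40, 35, 30, 25 and 20, one per variant, plus compact and extended references. I'll take each plateau from the outer pair, going further out if the signal is still climbing, then look inward for a steep fall that persists. Whichever falls further from the P-site fits more residues into the tunnel. I'll order all twelve templates.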